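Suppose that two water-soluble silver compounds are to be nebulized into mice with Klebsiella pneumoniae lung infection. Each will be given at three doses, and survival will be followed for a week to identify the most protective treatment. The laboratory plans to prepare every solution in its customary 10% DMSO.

The customary solvent could distort this comparison. In mouse Pseudomonas pneumonia, the soluble silver complexes SCC1 and SCC22 protect less as their dose rises in 10% DMSO, while protection in water holds or improves. DMSO is probably responsible, though variation between runs may contribute. With Klebsiella, this is a reason to check before treating DMSO as neutral. Each vehicle needs its own concurrent infected sham, and rankings belong within one vehicle. Since both compounds dissolve in water, nebulize them in sterile water and rank them by treated survival minus water-sham survival.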